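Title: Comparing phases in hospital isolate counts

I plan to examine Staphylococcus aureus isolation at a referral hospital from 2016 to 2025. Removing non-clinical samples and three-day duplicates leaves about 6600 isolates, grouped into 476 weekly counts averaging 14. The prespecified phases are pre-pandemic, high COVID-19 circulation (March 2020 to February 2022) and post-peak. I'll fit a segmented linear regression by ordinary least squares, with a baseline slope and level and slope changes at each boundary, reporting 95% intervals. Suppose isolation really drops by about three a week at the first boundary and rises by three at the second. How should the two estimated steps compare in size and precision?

The steps should be about equal and opposite, near −3 and +3 isolates a week, with similar precision. Both share the two-year middle segment, and the outer segments are each nearly four years long. Assuming Poisson-like scatter, each 95% interval is roughly ±2.

Correlation between neighbouring weeks could make those intervals too narrow. However, it would not bias either step, and it would affect both intervals similarly. A modest correlation of 0.2 would widen each by roughly a fifth, still leaving a step of three distinguishable from zero in a typical fit.

Expect a drop and a rebound of comparable size and precision, with any difference of about one isolate being ordinary noise.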